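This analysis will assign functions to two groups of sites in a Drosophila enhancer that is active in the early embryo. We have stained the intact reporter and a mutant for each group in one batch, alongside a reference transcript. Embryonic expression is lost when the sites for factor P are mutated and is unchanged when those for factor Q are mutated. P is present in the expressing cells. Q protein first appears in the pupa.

Lost expression can reflect an unblocked repressor, and a double mutant is needed when the candidate repressor shares cells with the apparent activator. Q is absent from embryos, so P cannot be holding it back, and we will analyze the single mutants as usual. We will divide reporter signal by reference signal and compare each mutant with the intact enhancer using a rank test. We will report the P sites as required and plausibly activating, and the Q sites as dispensable at this stage. These conclusions do not cover untested factors.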